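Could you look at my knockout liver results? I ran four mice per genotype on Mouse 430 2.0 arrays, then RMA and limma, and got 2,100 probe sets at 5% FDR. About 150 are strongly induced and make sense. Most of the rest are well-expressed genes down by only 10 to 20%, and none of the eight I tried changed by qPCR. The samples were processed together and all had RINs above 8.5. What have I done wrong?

Probably nothing at the bench. My best bet is that the 150 are real and most of the rest are intensity-dependent skew left after RMA, which seems especially common when regulation is mostly one way. Unchanged bright genes sit slightly lower in every knockout, so limma finds them significant.

Plot log fold change against average intensity (an MA plot), and look for the whole bright end sagging below zero. If it does, apply global rank-invariant set normalization to your RMA values. Remove control probe sets, rank the rest within each array, and discard those whose ranks vary most in four equal rounds, re-ranking each time, until 5,000 remain. Using only these, fit lowess (span 0.25) to each array's MA plot against the 25% trimmed mean across arrays. Subtract that curve from all its probe sets and rerun limma. If the small decreases vanish while the 150 remain, skew is the likely answer.

If they persist and cluster in particular pathways, consider a modest biological shift, such as infiltrating cells diluting hepatocyte RNA, or differences in feeding or time of sacrifice. Check immune markers, histology and collection records. Your qPCR doesn't exclude this, because four mice per group can rarely resolve 15%, and your reference gene may have moved too.

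For the final list, use treat() with lfc=log2(1.2) at 5% FDR on the corrected values, trusting most the genes that survive both normalizations. If a small decrease matters to your story, test it in a larger cohort against three validated reference genes.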